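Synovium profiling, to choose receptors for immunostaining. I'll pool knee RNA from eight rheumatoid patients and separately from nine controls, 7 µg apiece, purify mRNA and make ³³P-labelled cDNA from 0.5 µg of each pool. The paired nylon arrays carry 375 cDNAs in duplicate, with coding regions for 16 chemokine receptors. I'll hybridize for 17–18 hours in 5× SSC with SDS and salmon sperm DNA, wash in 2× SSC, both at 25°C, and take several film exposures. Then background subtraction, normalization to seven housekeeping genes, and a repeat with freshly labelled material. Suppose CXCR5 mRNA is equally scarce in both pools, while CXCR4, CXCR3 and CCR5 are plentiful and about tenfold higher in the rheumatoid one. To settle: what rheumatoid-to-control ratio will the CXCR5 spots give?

The ratio will probably be falsely above 1, perhaps severalfold, although the true value is 1. Could cDNA from the related receptors stick to the CXCR5 spots? Their coding regions share conserved stretches, and 2× SSC at 25°C is roughly 60–70°C below the melting temperature of a long matched duplex, so badly mismatched hybrids will survive. With CXCR5 scarce, even slight binding by its abundant relatives could dominate the signal and import part of their tenfold difference. Background subtraction, normalization and repetition won't remove this. I'll hybridize at about 65°C, wash in 0.1–0.2× SSC at 60–65°C, and confirm CXCR5 by gene-specific RT-PCR before choosing antibodies.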